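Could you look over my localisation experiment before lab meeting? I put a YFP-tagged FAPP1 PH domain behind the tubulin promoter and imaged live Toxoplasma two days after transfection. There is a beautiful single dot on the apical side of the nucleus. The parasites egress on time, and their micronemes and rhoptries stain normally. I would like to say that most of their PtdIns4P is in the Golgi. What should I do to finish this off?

A tightly binding PtdIns4P probe, expressed strongly, can generate the dot you see. In Toxoplasma, such dots are usually collections of unusually small vesicles loaded with dense granule proteins. Egress, micronemes and rhoptries stay normal when this happens, so your checks would have missed it.

Your priority is to stain GRA3 in the FAPP1 parasites, the probe-free parent and a non-binding probe control. With YFP hidden, call each vacuole's granules dispersed, clustered or absent. Count at least 50 vacuoles per group in each of three replicates. If clustering rises with the functional probe, describe the dot as induced. Record FAPP1 itself live, since fixation disperses it.

Next, redo the localisation with the weaker binder GOLPH3. Sort the images by total fluorescence and keep the range where GRA3 looks like the parent's. Use TgSORTLR to identify the trans-Golgi. Expect a stack beside the nucleus and some small apical puncta.

That would let you report Golgi and post-Golgi pools. Leave out the word "most", because these images cannot establish their relative sizes.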